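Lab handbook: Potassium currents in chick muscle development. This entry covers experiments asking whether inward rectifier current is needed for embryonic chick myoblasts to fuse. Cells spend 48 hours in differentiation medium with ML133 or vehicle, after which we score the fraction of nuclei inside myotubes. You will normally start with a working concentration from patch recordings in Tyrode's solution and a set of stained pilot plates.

Establish how well the drug blocks in differentiation medium before interpreting those plates. A dose that works in saline can lose much of its effect in medium within minutes, even without serum. Normal fusion could simply mean that the current kept flowing.

1. Choose concentrations from the Tyrode's dose to several tens of times higher, as solubility allows. The evidence for lost potency is too narrow to supply a correction factor, so you must check your own drug.
2. Prepare each concentration in fresh Tyrode's, in medium held at culture temperature for 15 minutes, and in medium kept with myoblasts for 48 hours. The last preparation matters most, because it shows whether block lasts through the experiment.
3. Apply these solutions to voltage-clamped cells, ideally a line stably expressing the target channel. Include drug-free medium, since medium alone may alter the current.
4. Calculate percentage block as 100 × (1 − current with drug / current without drug). A drop at 15 minutes suggests a rapid effect of the medium. A further drop suggests degradation or depletion, without proving either.
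5. Score fusion across a dose series that reaches strong block in the 48-hour sample. A real dependence on the current should follow the block measured in medium. If the original dose holds up, there is no need to raise it.
6. Check specificity, because higher doses can reach other targets. Cells that lack the channel but express its relatives should be unaffected at your top dose. Also try a second blocker, count cells to detect losses, and measure an unrelated cell function to reveal general suppression.
7. Treat unchanged fusion as evidence against a role for the current only if strong block was verified in incubated medium. Otherwise, record it as inconclusive, since underdosed wells can agree perfectly with one another.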